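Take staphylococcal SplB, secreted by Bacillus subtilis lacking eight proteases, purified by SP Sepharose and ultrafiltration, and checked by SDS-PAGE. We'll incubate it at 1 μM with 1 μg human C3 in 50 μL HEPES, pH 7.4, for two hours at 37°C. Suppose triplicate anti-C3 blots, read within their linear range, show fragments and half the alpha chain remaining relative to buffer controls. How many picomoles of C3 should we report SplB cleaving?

Let's count what goes into the tube. C3 is about 185 kDa, so 1 μg is 5.4 pmol, with one alpha chain per molecule. SplB at 1 μM in 50 μL is 50 pmol, roughly a ninefold excess.

What else arrives with the enzyme? SP Sepharose could retain another basic protease, ultrafiltration would concentrate it, and SDS-PAGE could miss a trace. With turnover this low, a fast contaminant could matter. However, the eight deletions remove nearly all of the host's extracellular proteolytic activity, so something from the small remainder would have to copurify and attack folded C3. That is less likely than cleavage by micromolar SplB, whose active N-terminus is generated when its signal peptide is removed. An identically prepared inactive mutant would confirm the attribution, but nothing here points to a contaminant.

What about the dull steps? HEPES at pH 7.4 does not cut C3, and slow thioester hydrolysis at 37°C leaves the alpha chain's backbone intact. Heating in sample buffer can split some alpha chain at the thioester, and tube walls can take up some protein, but the buffer controls undergo both. Adsorption would also remove the beta chain and would not create fragments. Neither plausibly explains a twofold difference. Since we measure the remaining intact chain within the linear range, unequal antibody recognition of the fragments does not matter.

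We should report about 2.7 pmol of C3 cleaved in two hours, half of the 5.4 pmol supplied, counting molecules cut at least once in the alpha chain.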